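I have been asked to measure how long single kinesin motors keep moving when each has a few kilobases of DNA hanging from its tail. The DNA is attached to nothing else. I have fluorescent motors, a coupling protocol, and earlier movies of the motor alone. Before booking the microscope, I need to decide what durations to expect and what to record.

My durations will come from spots that vanish when motors finally diffuse away. Bulky DNA slows that escape, probably allowing unseen rebinding that joins runs together, so negligible drag does not justify predicting no change. I will expect runs roughly a third to a half longer and leave room for doubling. I will label the DNA in another color and compare carriers with bare motors in the same movies, using one duration cutoff. The evidence for rebinding is indirect, so I will check whether shorter DNA reduces the difference.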